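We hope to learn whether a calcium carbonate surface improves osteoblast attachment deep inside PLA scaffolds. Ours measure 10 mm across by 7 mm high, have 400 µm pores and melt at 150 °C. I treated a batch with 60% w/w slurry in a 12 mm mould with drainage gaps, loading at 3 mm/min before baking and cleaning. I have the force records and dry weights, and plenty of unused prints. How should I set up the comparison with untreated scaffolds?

First make sure the treated group actually has mineral inside. At 3 mm/min, expect a scarce coating even though the target force was reached. You could end up comparing two nearly bare interiors and wrongly concluding that carbonate does nothing. Slow loading probably squeezes water away until the slurry cannot flow into even large pores. Prepare a fresh batch as follows.

1. Find the yield load of an unused print and pick a lower target. Nominal pressure is force over bore area, so 1200 N in your mould would be about 10 MPa.
2. Record each scaffold's dry weight and add about 1 mL of slurry, with particles under 30 µm.
3. Make the essential change by pressing at 150 mm/min under displacement control, stopping only at the target force. Anywhere within 100–200 mm/min is suitable. Test for overshoot on a spare and bring the trigger down if necessary. You need not expel all the water.
4. Bake for 45 minutes at 155 °C with the surrounding powder still supporting the struts. Pores should finish near 350 µm, whereas an hour takes them below 300 µm.
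5. Let them cool, sonicate for half an hour in water, and dry.
6. Express the gain as a fraction of final weight, and estimate thickness as half the decrease in pore width. Look for about 6–8% and 10–30 µm.
7. Section some scaffolds and threshold electron micrographs, looking for around 60% coverage and mineral at the centre.
8. Once they pass, disinfect and seed both groups identically, using controls with similar final pore width, and count attached cells in central sections.

The evidence on slow loading is thin, and the size of the loss is unknown. Your existing weights offer a check, so compare them with the new ones before committing any cells.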